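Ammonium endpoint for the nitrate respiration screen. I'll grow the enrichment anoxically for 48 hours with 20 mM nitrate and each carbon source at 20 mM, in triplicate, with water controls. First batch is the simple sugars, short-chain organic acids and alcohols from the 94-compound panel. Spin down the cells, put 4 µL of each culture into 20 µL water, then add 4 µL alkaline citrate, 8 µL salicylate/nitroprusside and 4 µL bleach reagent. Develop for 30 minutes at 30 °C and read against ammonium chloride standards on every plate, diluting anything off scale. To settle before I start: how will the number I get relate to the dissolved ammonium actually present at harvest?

The salicylate reaction converts ammonia to chloramine and then to a blue indophenol, read near 650 nm. Samples differ from standards in containing leftover substrate, medium and metabolites, and the water controls cannot cancel effects specific to a substrate. However, 4 µL in a final 40 µL dilutes everything tenfold, leaving at most about 2 mM of the original carbon source.

Optical interference should be negligible, since these compounds do not absorb red light and the cells have been removed. Chemical interference would require them to consume much of the bleach, compete with ammonia or shift the pH. Amino acids, other amines and thiols can do some of this, but they are absent from this batch. Simple sugars, alcohols and most short-chain acids react with alkaline hypochlorite much more slowly than ammonia does. A keto acid such as pyruvate is more reactive, but would have to survive 48 hours of culture in quantity. The alkaline reagent should comfortably absorb the diluted acids.

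Nitrite is the other plausible difference, reaching at most 2 mM in the well. Its reaction with hypochlorite is slow at high pH, so it is unlikely to suppress the colour substantially.

The number should therefore closely match dissolved ammonium at harvest, including any free ammonia, within ordinary pipetting error. Standards given the same 4 µL treatment already account for the tenfold dilution, so only additional dilutions need multiplying back. High samples should be diluted before colour development. Spike recovery becomes worthwhile when the screen reaches nitrogen- or sulfur-containing substrates.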